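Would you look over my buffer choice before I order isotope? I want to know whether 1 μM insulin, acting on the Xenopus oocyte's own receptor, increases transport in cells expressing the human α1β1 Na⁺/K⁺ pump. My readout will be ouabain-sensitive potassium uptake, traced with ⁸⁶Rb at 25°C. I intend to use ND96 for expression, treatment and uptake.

ND96 is the right choice here. The time to change it is when you are looking for insulin stimulation of GLUT9 urate uptake. There, GLUT9a's roughly threefold response appears in K⁺-free medium and is undetectable in ND96.

Your readout, however, is the pumping of external potassium into the cell. The pump needs that ion to complete its cycle, so removing it would remove the transport you want to measure. There is no potassium uptake in a potassium-free bath for ND96 to be hiding.

Divide one batch into pump-injected and water-injected oocytes, and let them express in ND96. Give each group insulin or vehicle, with and without enough ouabain to block the pumps. Measure tracer entry over an interval in which it is linear with time.

Subtract the ouabain-resistant uptake in each condition. Then subtract the corresponding ouabain-sensitive uptake of the water-injected cells, since oocytes have pumps of their own. Compare insulin with vehicle, giving the difference and the ratio, and repeat with other frogs. Go ahead with ND96 at every stage.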